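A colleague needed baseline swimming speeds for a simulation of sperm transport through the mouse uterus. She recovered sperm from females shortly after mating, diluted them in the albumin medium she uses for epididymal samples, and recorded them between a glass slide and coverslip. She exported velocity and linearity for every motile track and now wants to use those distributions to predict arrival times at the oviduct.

Record again on a nonadhesive surface that you have checked with fresh ejaculated sperm. Try a thin, dried film of 0.5–1% agarose on both glass faces, rehydrated with warm medium. Split one flush between coated and plain chambers, look for stationary heads with beating tails, and require roughly 10% attachment or less with beating preserved. Albumin keeps most epididymal sperm free, but around three in four freshly ejaculated sperm anchor to glass regardless. Software can still call them motile, so the present distributions would probably make simulated transport far too slow.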